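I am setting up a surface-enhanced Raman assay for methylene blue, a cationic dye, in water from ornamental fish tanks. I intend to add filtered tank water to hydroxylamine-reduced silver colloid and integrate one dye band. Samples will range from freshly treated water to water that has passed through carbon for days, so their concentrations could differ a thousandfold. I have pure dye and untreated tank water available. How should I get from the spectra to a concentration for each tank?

Begin by finding out how signal depends on dose, because a weak spectrum need not mean little dye. Berberine in water on this colloid, with no aggregating agent, peaks near 1 µM and is weaker at 10–100 µM. One intensity can then correspond to two concentrations. Whether methylene blue does this, particularly among the salts in tank water, is not established, so check your own system.

1. Make standards in untreated tank water, covering the whole range you expect, with enough intermediate levels to reveal a maximum. Do not assume that berberine's best dose applies to your dye.

2. Add each to fresh colloid from one batch, in a fixed proportion. Measure at the same time after mixing, so that changes with time cannot pass for concentration effects.

3. Plot the area of one resolved band against concentration. Choose your working range from this plot. A calculation of monolayer coverage can miss a peak, and the colloid's aggregate extinction band is not an established predictor of signal.

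4. Prepare closely spaced dilutions of each tank sample, using untreated tank water to keep the background similar. Add each dilution to fresh colloid exactly as you did the standards. This is the step that matters most, because even a perfect standard curve cannot tell you which side of a peak a single reading belongs to. One large dilution could jump across the peak and look like a normal decrease.

5. If the signal falls steadily from the first dilution, calibrate in that range and multiply by the dilution factor.

6. If it rises or stays flat, continue the series and map the curve before assigning a value or blaming the colloid.

Report a tank's concentration only from dilutions that you have placed in a range where less dye consistently gives less signal.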